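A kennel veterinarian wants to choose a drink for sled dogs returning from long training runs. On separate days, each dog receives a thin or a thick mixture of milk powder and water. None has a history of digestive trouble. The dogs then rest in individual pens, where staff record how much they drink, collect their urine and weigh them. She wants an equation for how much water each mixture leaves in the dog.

Start from conservation of water. The input, W, is the mass drunk minus its solids, plus any water in food. Water leaves as urine, U, by evaporation, E, mainly through panting, and in faeces of mass F and water fraction f. Therefore:

Retained water = W − U − fF − E.

Ranking the mixtures by W − U assumes that the other losses are equal. However, the thick mixture supplies more lactose, and any that escapes absorption holds water in the bowel. That water never reaches the kidneys, so a dog can urinate less while losing more overall. Using the same dog twice cannot cancel a loss caused by the mixture itself.

Collect faeces apart from urine after each mixture, weigh them promptly, and dry a sample to constant mass. Then f = 1 − dry mass/wet mass. Approximate E from the weight loss left unexplained by intake and excreta. Compare balances within each dog, using F = 0 when nothing is passed, and watch for later diarrhoea, because unabsorbed fluid still registers on the scale.

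The exercise evidence is limited and comes from people, so only these collections will show how much the faecal term matters in her dogs.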